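A left rubber hand lies beside someone's real right hand, and both are brushed. I've been reading that touch can still seem to come from both, although the feeling of owning the mismatched hand drops. Average the two ratings and the drop fades. A combined score is only as responsive as its ingredients together allow.

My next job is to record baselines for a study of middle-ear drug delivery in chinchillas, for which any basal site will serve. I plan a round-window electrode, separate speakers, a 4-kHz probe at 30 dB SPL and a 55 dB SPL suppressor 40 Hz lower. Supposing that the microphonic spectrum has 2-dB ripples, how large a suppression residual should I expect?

My residual is a combined score too, with hair cells for questionnaire items. It's worse off, though. The touch rating merely dilutes, whereas cells at the probe's peak respond at such different phases that they largely cancel. I could mistake a normal baseline for surgical damage.

The known figure is about 18 dB below the probe-alone microphonic, and a component that small is enough to make those ripples. I can't score cells separately as I could ratings, but I can select ones that agree. I'll put the suppressor at 8.4 kHz, expect a residual about 8 dB down, and assign any drug effect to the 8.4-kHz place.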